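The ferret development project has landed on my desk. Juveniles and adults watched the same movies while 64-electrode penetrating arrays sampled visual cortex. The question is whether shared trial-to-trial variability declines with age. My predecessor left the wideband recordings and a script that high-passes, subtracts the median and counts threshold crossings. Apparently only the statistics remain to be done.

Before testing age, I need to know what those counts contain. The median leaves locally shared background, which can cross threshold on several electrodes together and still look like spikes. If that background differs between age groups, I could mistake it for development. Ten percent shared events would nearly double a true correlation of 0.1.

I'll compare each pair's coincidence fraction within ±0.5 ms with chance, about 1% when the partner fires at 10 spikes/s. A broad excess means going back to the filtered, referenced voltage X and whitening it.

From its covariance EΛEᵀ, I'll build W = E(Λ + εI)^(−1/2)Eᵀ with a small stabilizing ε. Events beyond 3σ in WX get excluded from X for a second covariance estimate, because I want W to reflect background. The rebuilt W goes onto all of X. I'll then try a −6σ threshold, discarding deflections over 20σ and keeping the deeper of minima within 0.2 ms.

I have no direct evidence for ferrets, so in each animal I'll verify that coincidences fall and waveforms persist. Only then will I compare ages, at matched rates.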